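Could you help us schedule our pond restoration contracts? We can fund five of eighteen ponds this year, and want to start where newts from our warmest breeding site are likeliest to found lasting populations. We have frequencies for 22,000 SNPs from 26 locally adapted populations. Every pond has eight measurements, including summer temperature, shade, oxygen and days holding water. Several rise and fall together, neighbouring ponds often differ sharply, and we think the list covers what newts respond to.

Base the schedule on geometric genomic offset, which weights environmental change by its association with allele frequencies. The key is to estimate each variable's effects separately. A joint model has too few populations here to divide effects reliably among correlated measurements, and its rankings can be worse than plain environmental distance. Separate fits count shared effects repeatedly, but that can cost less than the noise.

1. Standardize the eight variables across sampled populations, and apply that scaling to the candidate ponds.
2. Keep all SNPs passing quality and frequency filters, since selecting outliers offers no dependable gain. Choose the number of latent factors, K, from a genetic principal component analysis.
3. Fit eight latent factor mixed models. With frequencies in Y and environments in X, run `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B` in R's LEA package for each variable k.
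4. Bind the results into B, with L SNP rows and eight columns.
5. For each pond, take its vector d of scaled differences from the source and calculate dᵀBᵀBd/L. Adding eight single-variable offsets would lose the off-diagonal terms, so use the whole matrix.
6. Shortlist the five lowest scores.

The advantage of separate fits is unvalidated on real data, so check before signing. Rank the ponds by squared Euclidean distance too, and by a joint fit of environmental principal components covering about 95% of variance, projecting candidates onto them. Repeat with each population left out, and treat disagreements as uncertainty.

If your measurements turn out to be mostly correlated proxies, separate fitting is unproven and the component version deserves consideration. Truncation can discard causal information, while keeping every component just recreates the joint fit.

Contract the consistently favoured ponds first. Offsets are not probabilities and ignore inbreeding depression, so don't convert them into expected colonies per dollar.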